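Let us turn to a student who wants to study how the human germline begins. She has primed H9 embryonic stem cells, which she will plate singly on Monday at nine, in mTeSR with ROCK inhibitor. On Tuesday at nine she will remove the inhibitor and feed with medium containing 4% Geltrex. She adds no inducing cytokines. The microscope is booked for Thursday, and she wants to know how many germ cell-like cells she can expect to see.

Look at the full day between plating and matrix. With that gap, she should expect essentially none. Her cells will mostly form epiblast-like cysts or amniotic tissue. Shorten the gap to about two hours, and amnion-like cells arise with germ cell-like cells alongside them. We don't yet know why timing has this effect.

She should therefore add the 4% Geltrex on Monday at eleven, keeping 10 µM Y-27632 in it to protect the newly plated cells. Tuesday at nine remains the time to withdraw that inhibitor, when she makes the first daily renewal of the overlay.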